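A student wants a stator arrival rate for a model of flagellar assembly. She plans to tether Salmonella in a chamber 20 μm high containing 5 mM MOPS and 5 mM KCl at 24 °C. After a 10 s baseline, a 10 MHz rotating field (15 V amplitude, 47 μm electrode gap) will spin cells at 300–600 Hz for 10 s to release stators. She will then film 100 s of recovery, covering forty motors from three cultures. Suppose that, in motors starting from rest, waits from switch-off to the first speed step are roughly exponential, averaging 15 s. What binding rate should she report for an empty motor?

A motor at rest after stator release begins turning when its first stator unit engages, so the wait to the first speed step measures the transition from zero units to one. Roughly exponential waits indicate a constant probability of arrival per unit time, and the rate is the reciprocal of the mean wait. Since the motor starts empty, there are no bound units whose departure needs to be included.

The finite recording could shorten the apparent mean by missing late arrivals. However, 100 s is nearly seven mean waits, so only about 0.1% of motors would still be waiting at the end, which is negligible among forty. Any warming from the field should also fade quickly compared with 15 s, because the chamber is thin and the heated region is small.

The rate is therefore 1/(15 s), or 0.067 per second. If all forty motors contribute a wait, the relative standard error is roughly 1/√40, or 16%, and she can show the three cultures separately to indicate reproducibility. This rate covers all available sites together, so it enters her model directly as the zero-to-one step, without being multiplied by the number of sites.

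**She should report about 0.07 stator units per second per empty, initially stationary motor (0.067 ± 0.011 s⁻¹, approximate standard error), in this buffer at 24 °C.**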